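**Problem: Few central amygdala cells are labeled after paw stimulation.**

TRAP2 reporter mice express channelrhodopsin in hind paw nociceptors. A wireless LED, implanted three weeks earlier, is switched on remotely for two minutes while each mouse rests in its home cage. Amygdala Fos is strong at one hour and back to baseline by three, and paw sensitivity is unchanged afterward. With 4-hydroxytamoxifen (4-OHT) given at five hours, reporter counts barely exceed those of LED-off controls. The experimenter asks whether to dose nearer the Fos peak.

**Fix:** Yes. Give 4-OHT within about an hour of stimulation, as is usual for a brief event.

**Reasoning:** A five-hour wait is useful when delivering a stimulus activates the target region and the stimulus itself keeps acting long afterward. Formalin injection is such a case. Restraint and the needle induce CreER in the central amygdala, and waiting lets that response fade while pain-driven activity continues.

Here the light is triggered remotely in the home cage, long after surgery. Delivering the stimulus involves no handling or puncture, so there is no delivery response to wait out. The activity is also brief, and by five hours much of the CreER in the desired cells has gone.

**Next run:** Move the dose earlier in both the stimulated and LED-off groups. Habituate and inject them identically, so that the 4-OHT injection contributes the same background to each. Count matched sections and compare the groups with mice as the replicates. If labeling remains sparse, check the freshness and preparation of the 4-OHT.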